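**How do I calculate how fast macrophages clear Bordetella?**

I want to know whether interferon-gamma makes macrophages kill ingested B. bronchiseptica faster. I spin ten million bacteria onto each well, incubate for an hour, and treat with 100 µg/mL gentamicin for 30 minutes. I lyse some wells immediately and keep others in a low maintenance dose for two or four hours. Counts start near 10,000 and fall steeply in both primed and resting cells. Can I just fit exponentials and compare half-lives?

Fix the starting count before fitting anything. Real intracellular recovery can be around 0.01% of input, or 1,000 colony-forming units (CFU) in your wells. Even 99.9% killing leaves 10,000 outside, and washing spares those that adhere. Their later death in the maintenance medium would look like macrophage killing in both groups.

1. **Establish complete extracellular killing.** This matters most. Incubate your full inoculum in assay medium without cells at 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C. Wash out the drug and plate each sample in its entirety. Pick the lowest dose that gives no colonies on repeated attempts. Expect roughly 1 mg/mL, although the evidence for that value is narrow and your isolate may differ.
2. **Stop spinning.** Use about 100 bacteria per macrophage for one hour. Forced contact accelerates damage, which can begin within 20 minutes. Necrotic cells admit gentamicin, which also mimics clearance.
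3. **Apply your chosen dose for 30 minutes.** For 1 mg/mL, use 20 µL of 50 mg/mL stock per mL of final volume. Then wash the later wells into maintenance medium.
4. **Measure lactate dehydrogenase in the medium before every lysis.** If it exceeds matched uninfected controls, reduce the inoculum or infection time.
5. **Wash, lyse in 0.5% Triton X-100, and plate.** Percent recovery is 100 × recovered CFU / input CFU.
6. **Estimate background.** Multiply input by the cell-free surviving fraction. The result must be far below your lowest count.
7. **Verify time zero.** Use microscopy that distinguishes internal from attached bacteria, because concentrated gentamicin might reach inside. Also add 40–100 nM bafilomycin A1 with the gentamicin in parallel wells. Higher counts suggest that lysosomal killing began before your first sample.

Now plot ln(CFU) against time. If it is reasonably straight with slope −k, the half-life is ln(2)/k. Compare those values across independent experiments.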